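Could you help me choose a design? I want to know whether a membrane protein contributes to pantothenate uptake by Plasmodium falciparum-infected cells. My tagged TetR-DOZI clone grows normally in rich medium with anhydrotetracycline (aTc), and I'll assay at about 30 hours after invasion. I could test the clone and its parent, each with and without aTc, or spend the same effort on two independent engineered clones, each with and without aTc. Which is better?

In your second design, every reference sample has been through the same alteration as the test samples. When a control carries part of the effect, the contrast reveals only what is left over. Rats injected with vancomycin as a gut-sparing control show microbiome-related blood changes like those of orally dosed rats, possibly because drug reaches the intestine in bile. Subtracting one group from the other can then conceal microbial effects.

Your cultures on aTc could be in the injected rats' position. Rescue by aTc is probably incomplete in some lines, and a tag may interfere too. Two clones could share that handicap and agree, wrongly, that the protein contributes little. Nobody knows how often this happens.

Take the first design. A TetR-DOZI line can be functionally impaired on aTc while growing normally, so matching results may mean that both arms are defective. Their ratio cannot establish that the usual amount of protein is unnecessary. Measure initial uptake per cell in all four stage-matched cultures, allowing about four weeks off blasticidin if you use it. Report each engineered arm against the matching parent, with confidence intervals, and only then interpret the withdrawal ratio.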